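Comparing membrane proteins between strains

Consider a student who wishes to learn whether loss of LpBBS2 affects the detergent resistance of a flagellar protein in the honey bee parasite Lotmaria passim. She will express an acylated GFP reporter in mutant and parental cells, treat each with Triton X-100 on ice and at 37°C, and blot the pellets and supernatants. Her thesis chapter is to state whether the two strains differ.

This design will make the strains look identical, since the reporter pellets in the cold and dissolves at 37°C in both. At 20°C, however, it remains largely insoluble in the parent and passes into the supernatant in the mutant, probably through weaker association with lipid rafts. Two extremes cannot reveal where between them a protein dissolves.

The comparison therefore requires extractions at 4°C, 20°C and 37°C. Washed cells are resuspended at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, brought to temperature beforehand, and held for 10 minutes. After 5 minutes at 1,000 × g, the pellet is resuspended in the same volume. The supernatant is cleared for 10 minutes at 17,000 × g at the extraction temperature, and equal volumes of the fractions are blotted. Cytosolic GFP, which should always be soluble, checks lysis in each strain.

The student should base her chapter on the pellet-to-soluble ratios at 20°C across biological replicates, describing a shift as altered detergent resistance.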